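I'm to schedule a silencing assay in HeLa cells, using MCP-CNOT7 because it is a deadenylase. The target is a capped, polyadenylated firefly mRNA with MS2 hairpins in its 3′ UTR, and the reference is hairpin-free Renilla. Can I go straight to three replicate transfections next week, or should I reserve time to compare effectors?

The effector was picked for its chemistry, which can be a poor guide to what a tethered protein does, probably because it also brings partners along. That reasoning misleads when a target lacks the enzyme's substrate and a good candidate gets dropped. On synthetic circles, which have no ends, CNOT7 and DCP1A can each cut output by over 90%, against roughly 40% for the decay factor YTHDF2 on plasmid-derived circles.

My target has a tail, though, and tethered CNOT7 is a well-established repressor of ordinary mRNAs. Here chemistry and measured activity point to the same protein. I'll skip the comparison, book three independent transfections, and express each firefly/Renilla ratio relative to Flag-MCP.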